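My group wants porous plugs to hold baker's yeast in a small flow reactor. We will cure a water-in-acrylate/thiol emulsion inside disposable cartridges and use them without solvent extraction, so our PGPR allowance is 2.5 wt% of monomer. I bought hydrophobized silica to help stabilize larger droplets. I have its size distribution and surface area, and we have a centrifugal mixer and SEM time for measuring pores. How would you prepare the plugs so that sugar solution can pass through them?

Flow requires windows between pores, and with so little PGPR those can depend on when you introduce it. Put it in after two of three water additions. The usual premix can destabilize the emulsion, likely because surfactant alters the particles' wettability. Waiting until all the water is in can give a sound-looking plug with closed pores. In between, the particles have probably settled onto the droplets, yet there is still new interface to come.

The amounts below are borrowed from hydroxyapatite foams. Reports differ among laboratories, so treat their transfer to silica as something to verify.

1. Select monomers with a blended viscosity near 6–7 cP and silica near 50 nm, and sieve out clumps. The coating range for myristic acid on hydroxyapatite, 17–38 µmol/m², may not apply, so confirm that your silica alone holds water droplets in the resin.
2. Set aside thiol equal in mass to your PGPR allowance, and combine the two.
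3. Spin the other monomer with initiator and 8.5 wt% silica for 2.5 minutes at 2,500 rpm.
4. Prepare three aliquots of 1% w/v calcium chloride, together about 68% of the emulsion volume. The salt restrains droplet coarsening.
5. Move to hand shaking or a slow reciprocating shaker, because centrifugal mixing can leave this kind of mixture unemulsified. Incorporate the first aliquot and then the second in 25-second bursts.
6. Pipette in the PGPR solution.
7. Add the last aliquot, shake until homogeneous, fill the cartridges and cure.

Alongside these, prepare plugs with the identical dose added at the beginning and at the end. Examine broken plugs by SEM, try pumping medium through intact ones, and check yeast viability on the unextracted material. If flow is poor, try lowering the silica toward 5% while holding PGPR constant, since heavy particle loading favors closed walls.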